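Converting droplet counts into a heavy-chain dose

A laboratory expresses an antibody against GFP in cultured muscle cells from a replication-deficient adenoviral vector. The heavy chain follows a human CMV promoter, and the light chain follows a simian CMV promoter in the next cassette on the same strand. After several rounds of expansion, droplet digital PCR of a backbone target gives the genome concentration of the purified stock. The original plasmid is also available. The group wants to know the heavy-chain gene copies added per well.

Backbone counts arise from every packaged genome, including those altered during expansion. Human and simian CMV can recombine at only about 61% identity, probably through short conserved stretches. The product keeps a hybrid promoter and the light chain, loses the heavy chain, and continues to grow. It can dominate within three passages.

Let B be the backbone concentration and f the fraction retaining the heavy-chain target. A heavy-chain assay reads H = kfB, where k is the relative response of the two assays. In the plasmid f = 1, so its H/B equals k. Assaying both targets in both samples therefore gives:

f = (H/B in stock) / (H/B in plasmid).

A volume V delivers fBV heavy-chain copies, so backbone counting alone overstates the dose by a factor of 1/f. Since retaining one target does not prove integrity, f is an upper bound on the intact fraction.

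Sparse evidence supports no standard value of f. Measure it at the working passage, and confirm by comparing stock and plasmid digests. If it is low, rebuild with CMV and unrelated EF1α, using distinct polyadenylation signals, and measure again.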